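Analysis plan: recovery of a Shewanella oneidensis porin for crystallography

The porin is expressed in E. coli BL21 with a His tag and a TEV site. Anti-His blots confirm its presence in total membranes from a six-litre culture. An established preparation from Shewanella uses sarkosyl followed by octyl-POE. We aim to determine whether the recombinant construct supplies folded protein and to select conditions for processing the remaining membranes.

The primary comparison will be recovery with versus without sarkosyl, holding the extracting detergent constant. Pretreatment can render a porin unextractable from E. coli despite working in the native organism, so screening only treated pellets could wrongly condemn the construct.

Equal aliquots from each route will receive 1% octyl-POE, 1% SB3-14 or 5% Elugent overnight at 4 °C. After one hour at 100,000 × g, we will blot equivalent amounts of all supernatants, pellets and sarkosyl washes.

Extraction that succeeds only without sarkosyl will implicate the pretreatment, and we will scale up directly from total membranes. Good recovery after sarkosyl will justify retaining it, since it is unknown how widely the problem occurs.

The chosen detergent must also pass a TEV cleavage test, as SB3-14 can extract well yet inactivate the protease.

Nickel capture, cleavage, reverse nickel and gel filtration will remove inner membrane contaminants. Folding will be assessed solely on purified material, by oligomeric state and unheated versus boiled gel mobility.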